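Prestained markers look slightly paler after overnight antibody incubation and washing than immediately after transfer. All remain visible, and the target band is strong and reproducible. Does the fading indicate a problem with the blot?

No, slight fading is normal. Prestained markers lose a little protein or dye during long incubations and detergent washes. With every marker visible and a strong, reproducible target band, there is nothing to change. If you plan to strip and reprobe, photograph the membrane or mark the ladder in pencil first, as it may fade further.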